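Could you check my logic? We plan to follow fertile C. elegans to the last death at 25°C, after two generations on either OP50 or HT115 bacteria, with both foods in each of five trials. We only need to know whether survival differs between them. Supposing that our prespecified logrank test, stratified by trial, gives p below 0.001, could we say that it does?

Your test merges young and old ages into a single comparison, and merging a responsive period with an unresponsive one drags an effect toward zero. That may well occur here. At 25°C, bacterial diet chiefly affects early adult deaths, and the curves later converge or cross. This is why a nonsignificant logrank result cannot exclude a useful lifespan difference, and why an early-weighted Wilcoxon test is normally chosen for detecting one.

However, that weakness misleads by hiding differences. It cannot manufacture one, and in your supposed outcome the difference has shown through any dilution. Since you ask only whether it exists, the answer is yes. Report the planned logrank result and conclude that survival depends on the food. You would need no further test.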